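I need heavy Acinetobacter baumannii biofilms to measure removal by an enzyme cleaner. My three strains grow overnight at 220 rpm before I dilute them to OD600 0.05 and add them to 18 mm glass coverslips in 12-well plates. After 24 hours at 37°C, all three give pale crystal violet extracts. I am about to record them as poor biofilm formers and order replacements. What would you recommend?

Calling them poor biofilm formers now could blame the strains for an effect of your shaker. Shaken starters give much less biofilm on glass than static starters, and the difference survives dilution to a common OD.

Restart each strain from a fresh colony in 1% tryptone, 0.5% yeast extract and 0.5% NaCl. Leave the cultures undisturbed at 37°C for about 24 hours, which is the change that matters most. Then mix, read the OD600, and dilute to 0.05 in fresh medium, with no shaken subculture in between.

Stand each coverslip vertically in 3 mL for 24 hours at 37°C. Dry it, stain with 0.04% crystal violet for 20 minutes, wash, extract with 33% acetic acid, and read at 600 nm.

Include shaken starters of equal age, with at least three independent cultures per condition. The blank-corrected static reading divided by the blank-corrected shaken reading estimates your gain. Check each strain separately, since yields vary widely. Consider replacements only if the static controls remain too weak or variable to reveal the removal you care about.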